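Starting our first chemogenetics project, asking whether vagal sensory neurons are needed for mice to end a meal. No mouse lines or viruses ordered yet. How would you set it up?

I'd inject a Cre-dependent inhibitory DREADD into both nodose ganglia of Vglut2-ires-Cre mice. This targets vagal sensory neurons while sparing motor neurons, whereas crossing to a DREADD mouse would also hit much of the brain.

1. Order AAV9-hSyn-DIO-hM4Di-mCherry and a matching mCherry control, at roughly 10^13 genomes/mL.
2. Practice with Fast Green, since surgery is the hardest part. Inject about 300 to 500 nL per ganglion and allow four weeks.
3. In a pilot, check ganglion labeling and brainstem terminals. Confirm that silencing blunts feeding suppression by CCK-8 (about 3 µg/kg IP), so a negative result will be interpretable.
4. Plan on 10 to 12 mice per virus, including both sexes, habituated to injections and pellet feeders such as FED3.
5. Give CNO (1 to 3 mg/kg IP) or vehicle 30 minutes before dark, counterbalanced in both groups at least two days apart.
6. Measure meal size and duration for four hours, defining a meal's end beforehand, such as five minutes without eating. Total intake can hide larger but fewer meals.

Deschloroclozapine at 0.1 mg/kg is a good alternative for faster onset. If meals grow, Glp1r-Cre and Oxtr-Cre lines help distinguish largely gastric from intestinal stretch signals. If hM4Di proves too weak, nodose CCK-saporin ablates CCK-responsive afferents, though mice have time to compensate.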